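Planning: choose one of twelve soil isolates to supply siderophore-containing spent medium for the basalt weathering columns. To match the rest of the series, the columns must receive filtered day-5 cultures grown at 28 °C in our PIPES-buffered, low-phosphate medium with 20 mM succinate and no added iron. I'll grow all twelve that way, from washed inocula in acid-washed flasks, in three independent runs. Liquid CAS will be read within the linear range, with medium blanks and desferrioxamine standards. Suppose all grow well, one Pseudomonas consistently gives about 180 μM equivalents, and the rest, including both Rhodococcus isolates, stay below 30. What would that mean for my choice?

A gap of at least sixfold across three runs is large, so I need to ask whether anything other than siderophore could produce it. CAS responds to whatever takes iron from the dye. Phosphate can do that, but mine is low, PIPES barely binds metals, and succinate is a weak ligand. All three are also in the blanks. Secreted organic acids could contribute, although the heavy gluconate production typical of Pseudomonas needs glucose, which I'm not supplying. A strong siderophore yield is just what I'd expect from an iron-starved pseudomonad on succinate.

Consuming succinate also raises the pH, possibly beyond what PIPES can hold, and that could affect the dye. However, the assay reagent has its own buffer, and a sample at 180 μM has to be diluted considerably to reach the linear range. The winning culture therefore carries the least spent medium into the reading. The other eleven grew well on the same substrate, too, so alkalinity is a poor explanation for one outlier.

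Could I be underrating the others? The Rhodococcus isolates might keep some chelator on their waxy envelopes, produce it later, or prefer another carbon source. That would matter if I were ranking their abilities in soil. My columns, though, receive only what passes through a filter on day five in this medium at 28 °C, and that is exactly what I'm measuring. Anything left on the cells, or made under other conditions, would never reach the basalt.

Finally, desferrioxamine equivalents aren't exact molar concentrations, because ligands differ in how much iron they bind and how quickly they remove it. That could reorder isolates lying close together, but it is very unlikely to erase this margin, and I don't need an absolute concentration to choose a supplier.

I would take the result at face value, with high confidence. The Pseudomonas provides the most iron-chelating activity under the conditions the series requires, and I'll use its day-5 filtrate for the columns.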